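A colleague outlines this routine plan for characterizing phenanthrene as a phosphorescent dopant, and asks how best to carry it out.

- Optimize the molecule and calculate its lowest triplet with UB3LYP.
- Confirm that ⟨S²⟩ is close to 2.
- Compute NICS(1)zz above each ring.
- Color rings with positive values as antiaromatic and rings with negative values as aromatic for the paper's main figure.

The plan needs a second electronic structure method before any ring is colored. In the vertical triplets of naphthalene and anthracene, UB3LYP runs about 10–30 ppm more positive than full π-space CASSCF, even when the spin check passes. That changes the label of anthracene's outer rings, without showing which method is right. For phenanthrene, treat this as a risk to check, and do not borrow that gap as a correction.

Repeat the shielding calculation with UHF, using gauge-including atomic orbitals and the same geometry and basis as for UB3LYP. Tabulate both values for every ring. Where they clearly share a sign, keep the label. Where the signs differ or either value is near zero, mark the ring as method-dependent.

For those rings, inspect isotropic NICS(1) too, remembering that agreement within one calculation does not validate it. If affordable, add triplet-optimized full π-space CASSCF as a third opinion, with matching settings and only the orbital shielding contribution.

Proceed with the UHF job added, and give method-dependent rings their own color.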